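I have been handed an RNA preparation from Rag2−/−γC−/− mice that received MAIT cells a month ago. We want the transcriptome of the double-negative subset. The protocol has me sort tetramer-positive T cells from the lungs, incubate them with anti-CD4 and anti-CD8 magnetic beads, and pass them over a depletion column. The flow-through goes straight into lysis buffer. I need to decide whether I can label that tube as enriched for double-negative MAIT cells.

Carrying a depleting antibody's target does not necessarily predict lasting loss when a population goes on to expand. I would need to remember that if these antibodies were being injected briefly during the first week after transfer. In that setting, conventional T cells disappear, but the established MAIT graft still contains its three subsets in roughly normal proportions.

My cells, however, go from the column directly into lysis buffer. The magnet physically holds back the labelled cells, and those that pass through have no time to expand or alter their coreceptors. Sensitivity to killing inside a mouse does not enter into it either. What leaves the column is what supplies the RNA, so the ordinary expectation holds.

I will keep the cells cold, stay within the column's capacity, and save small aliquots before and after separation for the usual purity stain, using clones that the bead antibodies do not block. Provided that stain is satisfactory, I will label the tube as enriched for double-negative MAIT cells and extract the RNA as written.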